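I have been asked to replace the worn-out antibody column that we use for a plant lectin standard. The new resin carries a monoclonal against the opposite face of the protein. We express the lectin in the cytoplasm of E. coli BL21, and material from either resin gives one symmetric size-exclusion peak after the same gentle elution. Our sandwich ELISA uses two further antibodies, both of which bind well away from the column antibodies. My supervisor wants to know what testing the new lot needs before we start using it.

Could a different column antibody change binding at the ELISA epitopes? I would worry about that with a heavily glycosylated antigen. Such a harvest is a mixture of glycoforms, and a column that prefers some of them selects whole molecules, along with their glycans at distant sites. Binding can then shift far from the column's footprint, even though everything is properly folded.

This lectin, however, is made in the cytoplasm of ordinary E. coli, so it is not glycosylated. It binds sugars, but it has no attached glycans for the resins to choose between. Splitting a harvest across several columns and ordering glycopeptide analysis would serve no purpose.

I will do our usual lot bridging. I will check purity on a gel, measure concentration by absorbance at 280 nm, and run replicate dilution series of the old and new standards on the same ELISA plate. If the curves are parallel and the relative potency falls within our existing limits, the new lot can go into use.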